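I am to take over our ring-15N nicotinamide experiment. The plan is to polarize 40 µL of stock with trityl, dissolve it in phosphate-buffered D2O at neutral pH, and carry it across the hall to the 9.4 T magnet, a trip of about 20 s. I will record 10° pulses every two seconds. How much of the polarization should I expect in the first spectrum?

The sample spends its first moments in one environment and is measured in another. A state that decays is used up at the rate set by its current surroundings, so its lifetime at the destination may say little about the journey.

Here the journey is at low field. At 9.4 T I could count on a T1 of 11–17 s in neutral solution, but the indirect estimate for low field is about 2.5 s. Twenty seconds would be eight lifetimes, leaving less than 0.1%. I could see nothing and blame the polarizer. Proton exchange at the ring nitrogen is suspected, though unproven, and D2O doesn't prevent the loss.

What helps is strong base. Although the ring pKa is 3.35, the lifetime is still improving between pH 9 and 13. I'll use ordinary water, since D2O can lower both T1 and polarization in base, with 40 mM Tris, 0.2 g/L EDTA and roughly 0.15 M NaOH, adjusted to pH 13. That should need no protective additive or transfer magnet. Labs have had mixed results, so I'll run it beside a neutral shot, confirm that the dissolved sample reaches pH 12–13, and look near 300 ppm without neutralizing.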